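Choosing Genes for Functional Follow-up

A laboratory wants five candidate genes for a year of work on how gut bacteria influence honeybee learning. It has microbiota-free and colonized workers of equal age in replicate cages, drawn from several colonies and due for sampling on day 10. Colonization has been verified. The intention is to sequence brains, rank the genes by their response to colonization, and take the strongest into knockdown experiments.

Classify every sampled bee by its cuticular hydrocarbons before deciding which brains to sequence. Caged workers separate into nurse-like and forager-like states by day 8, and state can be associated with roughly ten times as many brain genes as microbiota. A simple ranking may therefore commit the year to genes that reflect a chance surplus of forager-like bees.

1. Sample surplus bees at random. Add returning pollen foragers and nurses with pollen-filled guts from the source hives.
2. Weigh bodies and guts. Score hypopharyngeal glands blind, from 1 (degenerated) to 5 (fully developed), while removing the brains.
3. Keep the gutted abdomens at −80°C, neither washed nor homogenized.
4. Extract for ten minutes in hexane, reduce to about 100 µL, and analyze by gas chromatography–mass spectrometry, spreading treatments evenly over runs.
5. Exclude failed extracts, non-hydrocarbons, compounds that never reach 0.1%, and those present in fewer than half the samples of every treatment. Divide each peak area by the total hydrocarbon area.
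6. Cluster with Euclidean distances and Ward's criterion, labeling clusters from the hive references. Verify separation by Bray–Curtis ordination and check that forager-like bees average lower weights and gland scores. Retain intermediate classes if they appear.
7. Tabulate states by cage and treatment. Using all sampled cage bees, test state ~ treatment in a binomial model with cage nested in colony as random effects.
8. Follow a preset selection rule: balance states, or use only the commoner one if the other is scarce. If treatment changes state, select randomly instead and report adjusted and unadjusted results, since adjustment removes part of the effect.
9. Fit expression ~ treatment + state + batch with the same random effects. Assess overlap between treatment and state genes with a hypergeometric test.

The advantage of adjustment is inferred rather than demonstrated, so compare rankings with and without state before committing to five genes.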